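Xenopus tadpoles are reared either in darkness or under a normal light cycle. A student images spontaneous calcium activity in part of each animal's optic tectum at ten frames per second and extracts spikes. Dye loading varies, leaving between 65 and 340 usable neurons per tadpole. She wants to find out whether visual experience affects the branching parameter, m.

Why not analyse every neuron? Pooling a fixed subset's spikes into slow frames can make multistep regression underestimate m, so poorly loaded tadpoles seem less critical.

How can she detect this? She should fit lagged regression slopes of summed activity to b·m^k for many random subsets, then plot m against subset size. A rising curve reveals the bias.

What should she compare? She should compare each tadpole's mean estimate at one plateau count, chosen blind to rearing and provisionally at least 125, reporting animals excluded. Very small matched counts remain unequally biased when true m differs.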